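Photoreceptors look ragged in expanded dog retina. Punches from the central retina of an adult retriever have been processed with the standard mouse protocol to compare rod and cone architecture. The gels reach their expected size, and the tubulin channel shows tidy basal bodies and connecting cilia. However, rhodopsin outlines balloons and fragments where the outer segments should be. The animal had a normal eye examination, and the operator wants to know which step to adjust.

The likely cause is underfixation. The mouse protocol's 15 minutes in 4% paraformaldehyde (PFA) probably leaves canine membrane stacks too unstable for processing. Neither gel size nor tubulin staining reveals this damage.

To correct it, start with another eye. Take out the cornea, lens and vitreous, immerse the eyecup in 4% PFA for 3 hours, and transfer it to 2% PFA for 24 hours. Wait until fixation ends before taking 5 mm punches and detaching the pigment epithelium. Keep the punches unfrozen. Anchor and gel as usual, then denature for 90 minutes in SDS buffer at 95°C.

To verify the repair, inspect rods with rhodopsin and cones with cone arrestin beside an unexpanded section. The ratio of final to starting gel diameter should stay near 4.2 despite the added crosslinking. Centrin should remain within the axoneme, with CEP290 around it.

Intermediate fixation times are untested, and the improvement rests on visual assessment of few eyes. Repeat these checks before adopting any shortcut.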